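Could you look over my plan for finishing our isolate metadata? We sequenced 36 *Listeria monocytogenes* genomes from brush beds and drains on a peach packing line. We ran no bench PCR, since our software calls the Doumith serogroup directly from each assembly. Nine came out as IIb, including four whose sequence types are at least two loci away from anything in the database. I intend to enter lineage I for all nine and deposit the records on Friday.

Hold those four as "lineage unconfirmed (I or III possible)." Your software calls IIb from ORF2819, just as the bench assay does, and some lineage III strains carry that gene. Lineage III can be plentiful on fruit lines, so unfamiliar genotypes deserve checking, although they may still prove to be lineage I.

Call core-genome MLST alleles for your assemblies and for references from all four lineages. Build a neighbor-joining tree from the allele differences, then deposit each isolate under the lineage it clearly clusters with. Report IIb separately as the marker pattern.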